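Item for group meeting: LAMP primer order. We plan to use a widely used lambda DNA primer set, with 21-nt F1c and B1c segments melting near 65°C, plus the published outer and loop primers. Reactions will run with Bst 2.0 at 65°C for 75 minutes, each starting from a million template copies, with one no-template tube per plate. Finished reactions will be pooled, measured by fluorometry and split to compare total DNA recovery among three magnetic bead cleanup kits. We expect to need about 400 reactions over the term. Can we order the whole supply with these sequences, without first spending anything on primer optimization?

What these reactions have to deliver is plenty of DNA for a cleanup comparison, so optimization is only worth paying for if a primer problem could spoil that. Failure to amplify seems very unlikely. The set is widely used, the F1c and B1c melting temperatures suit Bst 2.0 at 65°C, and a million copies with loop primers should reach a plateau well before 75 minutes.

That long incubation does leave time for primer-derived amplification, and some no-template tubes may turn positive, either that way or through carryover. This would matter for a diagnostic assay or a detection limit. In your sample tubes, however, the abundant lambda template should take over the reaction early, and any background product is still DNA that counts toward total recovery.

Could variation in yield or product size favour one kit? LAMP makes a mixture of concatemers and stem-loop structures, and beads do select by size. But you are pooling before splitting, so every kit receives the same mixture, and differences in retaining it are part of what you want to measure. Leftover primers should contribute little to a double-stranded DNA dye signal beside that much product, and any error in the shared input measurement would affect all three kits alike.

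Finally, frozen oligos will comfortably last a term, and 400 reactions is a modest synthesis order. I am confident that optimization would buy you nothing useful here. Yes, order the whole supply with the published sequences.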